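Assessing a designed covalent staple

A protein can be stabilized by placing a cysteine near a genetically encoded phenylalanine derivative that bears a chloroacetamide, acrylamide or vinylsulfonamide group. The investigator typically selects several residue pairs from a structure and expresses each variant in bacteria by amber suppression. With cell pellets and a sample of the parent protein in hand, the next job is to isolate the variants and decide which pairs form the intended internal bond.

Express the variants without a His tag, purify them by ion exchange, and incubate them overnight near pH 8.5 before judging any pair. Although a C-terminal tag selects for full-length chains, the tag and nickel route can produce dimers and oligomers from sound designs. Leave the tag out of the gene, since cleavage cannot separate chains already bonded elsewhere.

Match the exchanger and pH to the protein's isoelectric point and stability. Myoglobin binds SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and elutes in a gradient to 500 mM NaCl. Exclude fractions containing truncated products. The acidic buffer should slow thiol chemistry during isolation, while the later alkaline incubation promotes closure.

Afterward, return the protein to pH 7.0 and compare it with the parent by SDS-PAGE, where long-range staples increase mobility. Follow up with mass spectrometry, using iodoacetamide to detect open cysteines when stapling is mass-neutral, and test stability and activity.

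This advice rests on limited experience with one protein, and the mechanism is unresolved. Where untagged purification is difficult, compare both routes directly.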